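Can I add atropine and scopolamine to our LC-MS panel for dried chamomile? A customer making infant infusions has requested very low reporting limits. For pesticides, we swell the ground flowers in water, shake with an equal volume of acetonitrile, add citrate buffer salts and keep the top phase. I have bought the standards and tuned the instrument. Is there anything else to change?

Yes, try it without swelling the flowers. Give 2.5 g of powder half an hour on the shaker with 20 mL of plain acetonitrile before salting. Citrate keeps these bases almost entirely ionized, so they probably favor the watery bottom phase, and you can lose much of your sensitivity. This advice has only modest support, from fortified tea, so confirm it on fortified chamomile. Prepare wet and dry portions using the same amount of acetonitrile, and judge by uncorrected peak areas. Bring water back only if it performs better there.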